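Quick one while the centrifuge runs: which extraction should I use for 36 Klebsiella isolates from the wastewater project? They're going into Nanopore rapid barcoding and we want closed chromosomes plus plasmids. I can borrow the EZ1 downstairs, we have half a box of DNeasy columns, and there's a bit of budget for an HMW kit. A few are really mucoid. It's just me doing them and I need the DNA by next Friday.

Use the EZ1. Its DNA is generally long enough to close Klebsiella with rapid barcoding, and 36 isolates should take you about a day. I'd skip the HMW kit.

Use the DNA Tissue kit with about 0.5 to 1 ml of overnight culture, digest with proteinase K at 56°C, include RNase A and elute in 50 µl. For mucoid isolates, halve the input, spin harder and wash once or twice in PBS to reduce capsule carryover.

EZ1 elution buffer may inhibit barcoding, so use at most 2 µl per reaction, topped up with water. About 125 ng can close a chromosome, so aim for at least 60 ng/µl by Qubit. Bead clean slimy or much weaker eluates into water. Avoid size selection, which loses small plasmids.

Check the EZ1 cartridge stock today and include two mucoid isolates in the first batch. The 2 µl limit is uncertain, especially with newer kits, so barcode one extract at several volumes. DNeasy is a good fallback, provided you don't overload the columns.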